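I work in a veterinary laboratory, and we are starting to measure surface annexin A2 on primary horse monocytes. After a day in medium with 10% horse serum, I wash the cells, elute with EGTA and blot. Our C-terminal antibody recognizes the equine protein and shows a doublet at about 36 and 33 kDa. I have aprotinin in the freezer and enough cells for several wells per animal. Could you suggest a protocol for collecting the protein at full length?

Plan to test two inhibitors together, because aprotinin alone may leave the doublet. In endothelial cultures, a chymotrypsin-like activity, probably supplied by serum, can account for most of the lower band, while plasmin yields a fragment of almost the same size. Suppressing either leaves the other active. That evidence comes from one cell line, and plasmin may dominate on monocytes, so let your own wells decide.

1. Set up four 24-hour conditions: vehicle, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and both. Add them at the start, using fresh chymostatin because it decays in water. Check viability.
2. Duplicate the set with cells first stripped in 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Stripping can make plasmin's share more visible.
3. Elute and blot, separating 30–36 kDa clearly, with stripped-cell lysate marking full length.
4. Examine position and sharpness as well as intensity. A moved or narrowed fragment suggests another protease is still working.

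Adopt the condition that leaves only faint fragments, and recheck with each serum lot.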